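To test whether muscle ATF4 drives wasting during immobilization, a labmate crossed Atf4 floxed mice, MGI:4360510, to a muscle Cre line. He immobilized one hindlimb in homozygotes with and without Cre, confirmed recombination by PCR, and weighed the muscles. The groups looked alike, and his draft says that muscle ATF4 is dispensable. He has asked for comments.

The conclusion does not follow, because his controls probably lack ATF4 too. This allele's cassette damages the first splice donor, reportedly making it null without Cre. That evidence comes from one colony and does not cover muscle, so he should check his stock. He needs to sequence the insertion junctions and blot muscle cells from Cre-negative homozygotes and wild-type littermates after thapsigargin treatment. If only wild types induce ATF4, he has compared two whole-body knockouts. A muscle-specific answer would then require another validated allele or muscle-targeted knockdown.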